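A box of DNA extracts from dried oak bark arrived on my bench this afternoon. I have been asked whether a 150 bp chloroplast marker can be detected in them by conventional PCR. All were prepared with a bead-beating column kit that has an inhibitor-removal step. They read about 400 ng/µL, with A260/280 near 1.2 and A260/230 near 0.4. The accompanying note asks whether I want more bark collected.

Readings like these arise when phenolics and other ultraviolet-absorbing compounds accompany the DNA. Those leftovers need not inhibit diluted reactions, and my short, multicopy marker needs little template, so rejecting the tubes now could waste usable DNA. I will dilute by the reading divided by 20, here 20-fold, and test 2 µL per 25 µL reaction. The expected band beside an empty no-template lane means I keep the extract. I am extrapolating from limited experience with coffee roots, so I will vary the template and spike any failures before requesting more bark.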